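Must a T cell multiply in order to kill? Screens that select receptors by proliferation against tumour cells assume so. Yet some receptors support killing without measurable division, possibly because tumours supply too little of the further stimulation that division requires. Useful receptors are then thrown away. Any test that demands a second property will overlook candidates possessing only the first.

**Worked case**

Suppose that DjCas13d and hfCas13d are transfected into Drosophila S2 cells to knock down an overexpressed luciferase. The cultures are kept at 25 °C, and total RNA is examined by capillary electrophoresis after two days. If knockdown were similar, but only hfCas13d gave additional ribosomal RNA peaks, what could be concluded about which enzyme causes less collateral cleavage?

The traces would leave the question open. Collateral cleavage corresponds to killing, and ribosomal fragments to proliferation: they appear only if the enzyme also cuts that particular substrate into discrete pieces. This may be a peculiarity of the CasRx family, to which hfCas13d belongs. In mammalian cells, DjCas13d can disturb hundreds of genes with its host's rRNA unbroken, whereas hfCas13d disturbs far fewer despite occasional fragments. A reversal in fly cells is only a suspicion, but these traces cannot exclude it.

Ribosomal fragmentation should therefore neither rank nor veto orthologs. Instead, place each enzyme in an identical backbone with untargeted mCherry, and transfect three or four replicates with targeting and non-targeting guides. At 48 hours, calculate each enzyme's retention as targeting signal divided by non-targeting signal, after subtracting background. Prefer the value closest to one at similar knockdown. To establish the reporter in this species, sequence RNA in triplicate, where the preferred enzyme should alter fewer genes.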